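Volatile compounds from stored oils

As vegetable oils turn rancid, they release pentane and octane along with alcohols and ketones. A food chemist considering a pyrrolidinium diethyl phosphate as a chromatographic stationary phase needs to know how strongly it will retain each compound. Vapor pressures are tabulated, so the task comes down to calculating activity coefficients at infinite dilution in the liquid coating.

Costlier COSMO-RS calculations do not reliably improve these coefficients. In such liquids, BP-TZVPD-FINE describes alcohols, ketones and ethers best, but exaggerates alkane γ∞ around tenfold, making predicted retention far too weak. Hydrocarbons are better served by economical BP-SVP-AM1, whose underestimates are milder than those of BP-TZVP. The chemist should therefore calculate pentane and octane with BP-SVP-AM1 and the oxygenated volatiles with FINE. This pattern has not held in every laboratory, so a few standards from each family should be measured and compared with all three levels.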